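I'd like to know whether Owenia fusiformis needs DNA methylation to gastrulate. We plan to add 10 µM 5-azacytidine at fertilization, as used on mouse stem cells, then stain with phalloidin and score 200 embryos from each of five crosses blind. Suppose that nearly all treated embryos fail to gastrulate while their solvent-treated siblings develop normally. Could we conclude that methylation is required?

Your argument uses a visible defect as evidence that a drug has done the job it does in another species. Yet a compound can keep its capacity to injure in an animal where its intended effect is negligible. Replication won't separate those explanations, because poisoning is reproducible too.

Here the evidence for demethylation would come from mice, and only the defect from your worms. In fact, this dose kills Owenia embryos or blocks gastrulation without detectably lowering methylation. You could say that the drug disrupts development, but a requirement for methylation would be unsupported.

Cytidine analogs have to be validated afresh in each species and stage. Compare several inhibitors, including zebularine at 10–100 µM and GSK-3484862 near 5 µM. Expect only about a 4% loss from 50 µM zebularine. GSK-3484862 gives a sixfold reduction in normal-looking anemone embryos, though it awaits testing in annelids. Measure methylation by enzymatic methyl sequencing in three or more crosses, and count arrested embryos separately from small but patterned larvae. Build the experiment around the loss you can verify, and seek independent evidence, such as genetic disruption of DNMT1, before attributing any defect to it.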